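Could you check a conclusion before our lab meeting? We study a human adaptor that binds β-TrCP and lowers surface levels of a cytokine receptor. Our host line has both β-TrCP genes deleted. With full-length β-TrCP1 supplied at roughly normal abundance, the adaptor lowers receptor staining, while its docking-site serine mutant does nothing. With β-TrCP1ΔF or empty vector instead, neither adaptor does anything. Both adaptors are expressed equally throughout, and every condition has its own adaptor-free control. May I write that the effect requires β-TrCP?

Yes, you may. A serine mutant and an F-box deletion can mislead when the fragment is overexpressed on top of endogenous β-TrCP. One destroys the docking site and the other covers it, so both could be excluding some other partner. Even with an inert full-length control, that experiment shows only motif dependence.

Your host line, however, lacks both paralogs. In the empty-vector wells, the motif is intact and no fragment covers it, yet the wild-type adaptor does no better than the mutant. Supplying full-length β-TrCP1 restores the difference. That is direct evidence of a requirement, so finish the analysis as usual.

1. Divide receptor staining with each adaptor by staining in its matched adaptor-free control.
2. Plot those ratios for independent transfections, with confidence intervals.
3. Report that downregulation requires an intact motif and β-TrCP in this line.

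Keep the words "in this line." Laboratories disagree about the corresponding requirement for HIV-1 Vpu against tetherin, so repeat your comparison in any other cell type you want the claim to cover.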